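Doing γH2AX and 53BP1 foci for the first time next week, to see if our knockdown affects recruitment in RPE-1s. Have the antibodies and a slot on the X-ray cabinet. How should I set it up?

I'd start with 2 Gy and a time course, comparing knockdown with a non-targeting control. Early points test recruitment, while late ones report repair.

1. Seed on coverslips to reach 60 to 70% confluence at irradiation, usually 48 to 72 hours after siRNA. Use two independent siRNAs and confirm depletion in parallel.
2. Fix unirradiated cells and samples at 15 minutes, 1, 4 and 24 hours. Use one plate per time point, and confirm the dose rate for your shelf.
3. Use 4% formaldehyde for 10 minutes, permeabilise in 0.3% Triton for 10 minutes, and block in 3% BSA for an hour.
4. Co-stain overnight at 4°C with primaries from different species, starting around 1:1,000. Follow with secondaries at 1:500 for an hour, plus DAPI.
5. Take short z-stacks at 60x with fixed settings. Analyse at least 100 nuclei per condition, automatically or blind, in three independent experiments.

Measure the fraction of γH2AX foci containing 53BP1, and its intensity within them. Normal γH2AX with weak 53BP1 suggests a recruitment defect, provided total 53BP1 is unchanged. If foci merge, drop to 1 Gy.

Cell cycle shifts can mimic a phenotype, so add 10 µM EdU 30 minutes before irradiation if you can. Try the staining this week on spare cells given 10 µM etoposide for an hour.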